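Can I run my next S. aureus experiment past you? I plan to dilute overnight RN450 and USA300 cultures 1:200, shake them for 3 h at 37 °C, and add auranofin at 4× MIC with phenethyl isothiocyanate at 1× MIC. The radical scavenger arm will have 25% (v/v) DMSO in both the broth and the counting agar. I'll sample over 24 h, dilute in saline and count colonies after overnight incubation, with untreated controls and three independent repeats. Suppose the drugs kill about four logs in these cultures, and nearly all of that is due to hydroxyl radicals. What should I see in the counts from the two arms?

At first sight, you should get about four logs of killing with the drugs alone and much less with DMSO, since it scavenges hydroxyl radicals. But can the cells grow in that much solvent? Around 5% would usually be tolerated, perhaps with some slowing. Your 25% is roughly 3.5 M, well into the range that stops S. aureus growing. In broth, that arrest could alter killing regardless of radicals. The agar is the bigger problem, because even a rescued cell has to divide many times to be counted, and diluting in saline won't help when the plate itself contains the DMSO.

So I expect the drug-only arm to fall by four logs, and the DMSO arm to give few or no colonies overnight, even at time zero. Real protection would be invisible. Drop to about 5%, check that DMSO alone leaves growth and plating efficiency near normal in both strains, and plate on plain agar too. As written, growth inhibition will dominate and you won't see the rescue.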